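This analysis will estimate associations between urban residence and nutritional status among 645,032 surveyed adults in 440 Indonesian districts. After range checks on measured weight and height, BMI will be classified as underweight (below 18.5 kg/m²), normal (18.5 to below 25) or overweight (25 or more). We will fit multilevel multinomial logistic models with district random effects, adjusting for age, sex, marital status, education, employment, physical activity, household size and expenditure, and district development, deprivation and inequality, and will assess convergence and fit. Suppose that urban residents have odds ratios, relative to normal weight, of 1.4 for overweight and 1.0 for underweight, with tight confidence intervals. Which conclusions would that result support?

This result would support the conclusion that, at equal values of the measured individual, household and district characteristics, urban residents have 40% higher odds of being overweight rather than normal weight, and essentially the same odds of being underweight rather than normal weight. Because the intervals are tight, the estimate of 1.0 would count as evidence against any sizeable association for that contrast.

Both ratios use normal weight as the reference, which matters when translating them into prevalence. For illustration, suppose a rural group is 15% underweight, 65% normal weight and 20% overweight. Multiplying the overweight share by 1.4 and rescaling to 100% gives a comparable urban group that is about 14% underweight, 60% normal weight and 26% overweight. Overweight prevalence is then about 1.3 times as high, while underweight and normal weight shrink in the same proportion. We will therefore present adjusted predicted prevalences alongside the odds ratios. In this example, underweight falls by only about one percentage point, so the practical reading is that urban areas carry more overweight while retaining nearly as much underweight.

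The estimates are conditional on the covariates and the district effect. Crude urban and rural differences may be larger, since expenditure, employment and physical activity differ by residence and may account for part of the gap. The ratio of 1.4 describes the association remaining after these are held constant. As residence and BMI are measured at one time, we will report it as an association, without claiming that moving to a city causes weight gain.

For nutrition planning, the finding would support added attention to overweight in urban populations, together with continued attention to underweight in both settings.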